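The PP7 coat protein is meant to hold a chosen protein on an RNA hairpin. In living cells, for unknown reasons, each molecule stays only seconds before leaving room for another. Take pictures fifteen seconds apart and you miss most visits, or mistake successive visitors for one long resident.

Now consider deleting a gene that mouse sperm precursors need. The protein can disappear within days, but the deficient cells then die. Collect late, and you mainly examine cells that escaped deletion, so the defect looks slight.

The mechanisms differ, but in both cases the informative state is over before we look.

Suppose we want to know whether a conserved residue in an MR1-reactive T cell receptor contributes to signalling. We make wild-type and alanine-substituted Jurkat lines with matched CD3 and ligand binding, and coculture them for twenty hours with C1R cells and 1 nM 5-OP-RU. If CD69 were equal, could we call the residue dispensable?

Our twenty hours correspond to the gap between pictures, or the wait before collecting tissue. What could slip by is the wild type's head start. Here nothing has to leave or die: CD69 approaches a plateau, and a weaker receptor catches up. We could dismiss a residue worth about tenfold in early sensitivity.

Equal overnight staining shows only that the mutant can respond. To compare efficiency, stop the cocultures at about four hours, titrate ligand from 0.0001 to 1 nM, and divide the dose the mutant needs by the dose giving the same CD69 intensity in the wild type.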